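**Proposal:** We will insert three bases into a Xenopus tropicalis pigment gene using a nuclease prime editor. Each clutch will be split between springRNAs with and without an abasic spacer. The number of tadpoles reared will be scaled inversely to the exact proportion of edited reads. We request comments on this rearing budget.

**Review:** Clutch variation is the usual objection, but splitting each clutch answers it. My concern is a denominator that responds to the treatment, since its movement gets credited to the numerator. In yeast binding maps, a mutation can strengthen the background control and make a protein seem to leave DNA. Here the spacer could shrink the edited pool instead, inflating your score so that you rear too few frogs.

That is a suspicion for Xenopus. In zebrafish, however, the spacer suppresses scaffold-containing alleles without detectably turning them into exact ones, despite helping in human cells, while a pegRNA with a short homology arm multiplies exact insertions severalfold. Please add a pegRNA with about 13 nt of homology, sequence about ten single embryos per guide, and rebuild the budget on exact reads divided by total reads.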